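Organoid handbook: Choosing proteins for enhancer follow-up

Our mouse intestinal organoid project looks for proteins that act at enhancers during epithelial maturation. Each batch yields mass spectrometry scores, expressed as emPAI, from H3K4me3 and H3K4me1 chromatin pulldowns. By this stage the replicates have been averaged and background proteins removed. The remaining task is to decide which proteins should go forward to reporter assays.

1. Mark all PRC1 and PRC2 members unreliable first. Scores reflect a protein's whole territory, and theirs surrounds weak promoters where both marks can be equally sparse.
2. Divide H3K4me3 by H3K4me1 emPAI. Expect Polycomb near one, with PRC2 slightly below, mimicking enhancer preference even in consistent replicates.
3. Shortlist unflagged proteins clearly below one, since a Polycomb "enhancer" hit may really surround repressed promoters.
4. Compare with organoid ChIP-seq across whole bound regions, since this behavior is known only from one embryonic stem cell line.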